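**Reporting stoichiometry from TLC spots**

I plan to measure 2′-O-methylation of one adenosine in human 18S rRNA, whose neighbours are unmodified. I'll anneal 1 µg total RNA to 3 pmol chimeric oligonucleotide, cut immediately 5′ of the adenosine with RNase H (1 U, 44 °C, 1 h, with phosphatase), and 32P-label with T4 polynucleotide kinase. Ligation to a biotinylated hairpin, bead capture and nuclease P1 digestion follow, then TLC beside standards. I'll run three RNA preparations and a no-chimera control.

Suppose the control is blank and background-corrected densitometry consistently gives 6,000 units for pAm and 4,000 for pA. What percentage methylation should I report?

The arithmetic gives me 6,000/10,000, or 60%, but that equals the stoichiometry only if methylated and unmethylated molecules reach the spots equally well. If it proved wrong, where would I look? The blank shows that labelling needs the chimera, the standards identify the spots, and repeat preparations reproduce any bias. None reveals selective loss.

I'd suspect RNase H first. The classic block comes from methylating the ribose on the 5′ side of the scissile phosphate, whereas this methyl lies on the 3′ side. A strong pAm spot also argues against complete blockage. However, the enzyme contacts 2′-hydroxyls on both sides of the cut, so slower or displaced cleavage is quite plausible. Uncut molecules escape measurement, while displaced cuts could label an unmodified neighbour.

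Nuclease P1 could add to the loss, because releasing pAm requires cutting immediately 3′ of the methylated ribose, which it does more slowly. Thorough digestion should fix that, and I'd check for a residual labelled dinucleotide.

How much bias would matter? If Am were recovered half as efficiently as A, these spots would mean 75% methylation, and at one-sixth the efficiency, 90%. An hour's digestion might narrow the difference, but nothing here shows that cleavage finishes, and twofold discrimination is easily credible.

I would report that pAm makes up 60% of the recovered signal, which probably underestimates methylation. The true percentage needs a test: take known mixtures of synthetic A and Am RNAs with this sequence through the whole procedure in comparable background RNA, and read the sample against that curve.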